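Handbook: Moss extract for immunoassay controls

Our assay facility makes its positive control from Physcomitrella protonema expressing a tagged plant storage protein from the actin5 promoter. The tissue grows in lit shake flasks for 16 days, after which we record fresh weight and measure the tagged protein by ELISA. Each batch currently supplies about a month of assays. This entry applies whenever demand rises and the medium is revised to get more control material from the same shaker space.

1. Prepare Knop medium with microelements and 1 g/L MES, pH 5.5, and leave out sugar. Over two to three weeks, 1% glucose or sucrose can cost you most of the protein, and glucose is unlikely to repay you in growth.
2. Inoculate at about 100 mg dry weight per litre and keep the flasks lit, because photosynthesis supplies their carbon.
3. Give at least three flasks 10 µM 1-naphthaleneacetic acid early, and leave three untreated. This auxin can raise protein per gram severalfold. Sugar induces caulonema too, so those filaments are no guide to yield.
4. Follow biomass, nitrate and tissue protein through day 16, since a first-week assay can miss a later decline.
5. Multiply protein per gram fresh weight by harvested fresh weight, because auxin can reduce biomass. Adopt the treatment and harvest day with the highest total.

The evidence against sugar covers only one line, protein and promoter, at 1%. To check our line, run sugar-fed and sugar-free flasks together for all 16 days.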